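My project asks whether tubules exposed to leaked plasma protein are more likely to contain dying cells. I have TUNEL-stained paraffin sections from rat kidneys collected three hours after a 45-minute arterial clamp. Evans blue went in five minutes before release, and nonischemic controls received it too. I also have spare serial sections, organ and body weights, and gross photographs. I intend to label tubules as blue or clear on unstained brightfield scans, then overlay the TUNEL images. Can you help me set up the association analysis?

Change how you label exposure before fitting anything. In thin paraffin sections, tubules full of albumin can look clear even when the whole kidney was blue. Your unexposed class would then contain many exposed tubules, which could hide a real association.

1. Confirm gross leak. Look for blue parenchyma in injured kidneys and blue vessels against pale cortex in controls. Calculate 100 × kidney weight / body weight, which should rise with injury.
2. Immunostain the section next to each TUNEL section for albumin. Following retrieval and a peroxidase quench, leave rabbit monoclonal anti-albumin, diluted 1:1000 in 10% goat serum, on overnight at 4 °C. Continue with 50 minutes of 1:400 peroxidase-conjugated secondary, five minutes of diaminobenzidine (DAB) and one minute of hematoxylin.
3. Adjust retrieval and dilution until nonischemic tissue stains faintly, and only in vessels and small droplets. Run injured sections without primary and with DAB alone, because red cells and heme casts can mimic a positive result.
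4. With TUNEL results hidden, label a tubule exposed if its lumen is brown or its cytoplasm is diffusely brown. Reabsorption droplets and vessel contents do not count.
5. Use your unstained scans to annotate blood entry. Blue red cells came in during reperfusion, and swollen vessels packed with them suggest trapping. Analyze areas with uncolored glomeruli and capillaries separately, since they may have had no reflow and reveal nothing about the barrier.
6. Match tubules across sections. Fit a mixed logistic model of TUNEL status on albumin status and zone, with a random intercept for rat. The corticomedullary boundary may offer very few negative tubules, so report the positive percentage for each zone.

The dye's invisibility rests on limited qualitative evidence, so inspect some albumin-positive tubules on your unstained scans. Also, staining cannot tell you when or by which route albumin arrived, so an association will not establish that leak preceded cell death.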